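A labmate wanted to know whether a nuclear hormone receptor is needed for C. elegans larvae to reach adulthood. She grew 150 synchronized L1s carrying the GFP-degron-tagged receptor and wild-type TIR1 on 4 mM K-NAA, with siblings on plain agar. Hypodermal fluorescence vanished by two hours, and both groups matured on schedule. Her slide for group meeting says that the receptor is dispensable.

The slide is premature. A target can give no arrest on K-NAA yet arrest on IAA, and vanishing GFP does not predict which auxin will act more strongly. She should test 4 mM IAA against matched ethanol, alongside 4 mM K-NAA against plain agar, with the TIR1-only parent on all four. She should score through day four and inspect adult gonads. Reproducible arrest on either auxin, with healthy controls, shows a requirement. Only normal development and verified depletion on both justify writing "no requirement detected."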